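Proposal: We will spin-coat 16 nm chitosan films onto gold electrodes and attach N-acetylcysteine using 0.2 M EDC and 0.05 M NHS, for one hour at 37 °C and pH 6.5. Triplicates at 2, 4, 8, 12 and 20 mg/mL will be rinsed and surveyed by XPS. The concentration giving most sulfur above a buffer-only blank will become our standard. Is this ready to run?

Review: The selection rule converts everything retained into a yield of one product. Wherever an ingredient can produce the same readout by an unintended reaction, the yield comes out too high, and a blank lacking that ingredient won't reveal it. Bacterial polysaccharide assays offer an example. Dye removed from the liquid is scored as polysaccharide-bound, although an added antibiotic can precipitate it, probably by charge pairing.

Your unintended reaction is between the thiol and the electrode. The chitosan is merely adsorbed, and surplus thiol seems to displace it by binding gold. A steep rise in sulfur may thus record coating loss, and your rule could standardise the most damaged surface.

Please revise so that film integrity is judged first. Add dry ellipsometry and reject anything thinner than the buffer-only films. Quantify Au 4f, expecting about 0.4 atomic percent or less from intact coatings. Collect high-resolution S 2p and reject conditions with thiolate near 162 eV, remembering that thinning and rising gold begin at concentrations where it is still undetectable. For what remains, multiply total sulfur by the 164 eV area fraction and adopt the lowest concentration where this stops increasing.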